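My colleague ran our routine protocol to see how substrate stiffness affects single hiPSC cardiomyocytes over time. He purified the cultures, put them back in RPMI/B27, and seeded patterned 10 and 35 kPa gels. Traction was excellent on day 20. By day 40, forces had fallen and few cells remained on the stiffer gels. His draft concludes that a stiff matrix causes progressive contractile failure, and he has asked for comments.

The conclusion is premature because the medium may contribute. Cardiomyocytes returned to glucose tend to start large and strong, then weaken and die early, and stiff gels worsen this. A good first recording does not validate the feed.

He should repeat the experiment with cells kept in lactate from purification onward:

1. Start glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate around day 12. Replace it every two days until day 40, allowing no glucose interval.
2. Replate near day 17, with 24 hours of 5 µM Y-27632 and 5% KnockOut Serum Replacement.
3. Register a threefold surplus of cells at 10 kPa and a larger one at 35 kPa.
4. Record on days 20, 30 and 40 at 1 Hz, watching for stiff-gel cells that outrun the stimulus.
5. Plot retention and the geometric mean of within-cell force ratios.

The benefit is not consistent across labs, so he should test it against parallel glucose cultures. If stiff-gel forces level off in lactate, stiffness alone cannot explain his decline.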